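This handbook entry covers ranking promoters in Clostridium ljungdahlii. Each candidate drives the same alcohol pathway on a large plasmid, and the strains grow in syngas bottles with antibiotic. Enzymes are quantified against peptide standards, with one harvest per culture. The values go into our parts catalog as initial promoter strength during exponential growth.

1. Confirm the purpose. Choosing a producer calls for an early stationary harvest, because strains can diverge late and plasmid expression can fade despite selection. This catalog records initial strength, so ordinary exponential sampling is right.
2. Grow triplicates with matched antibiotic, pH and gas supply, because conditions affect expression.
3. Harvest every strain at the same point in exponential growth, since that is the period the catalog describes.
4. Rank promoters by nanograms of enzyme per microgram of soluble protein, which corrects for differing amounts of extract.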